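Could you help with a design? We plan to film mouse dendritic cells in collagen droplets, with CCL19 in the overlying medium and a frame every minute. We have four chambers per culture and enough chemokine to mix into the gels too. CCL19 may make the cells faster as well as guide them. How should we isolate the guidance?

Be careful about what you choose as zero, because the tempting choice, equal chemokine inside and out, is itself a treatment. Whenever a reference does a little of what the test does, the difference between them understates the effect. Mouse geneticists meet this when DNA inserted to allow later deletion of a gene already disables it. The controls lack the protein too, so deletion seems to do nothing.

Your equally dosed droplet could likewise retain some guidance. Neutrophils in such droplets can creep outward, possibly because collagen holds attractant and lowers its free concentration inside. For dendritic cells this is only a suspicion, but subtracting such a drift would discard real chemotaxis.

Put CCL19 in the medium only, both compartments, neither, and the gel only. Use the equally dosed chamber for speed, comparing it with the chemokine-free one, and report its drift separately. For guidance, confirm that chemokine-free outward velocity is near zero and subtract that from the medium-only value. The gel-only chamber should send cells inward.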